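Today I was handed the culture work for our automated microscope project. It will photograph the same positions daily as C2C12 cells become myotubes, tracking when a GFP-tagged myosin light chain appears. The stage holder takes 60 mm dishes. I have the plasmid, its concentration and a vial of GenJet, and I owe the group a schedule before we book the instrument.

Everything depends on these cells fusing. It would be convenient to transfect them in suspension while splitting, as the manufacturer advises, but I would expect to spend the week photographing rounded cells and a few faint myotubes. Mature myotubes won't transfect usefully either. I need attached myoblasts, transfected on the day differentiation starts.

I'll plate 600,000 per dish and wait for about 95% confluence. Each dish needs 5 µg DNA and 20 µL GenJet, left for 15 minutes at room temperature in 500 µL serum-free DMEM. A second 500 µL replaces the growth medium, so the cells stay covered without my diluting the complexes as they form. I'll drip the mixture on, allow 20 minutes at 37°C, and add 5 mL warm growth medium. After 3.5 hours I'll rinse with PBS and move to differentiation medium, renewing it daily.

That interval is workable rather than optimized, and my construct is untested. I'll collect brightfield images alongside five random fluorescence fields at fixed settings, and watch for peeling after day 7.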